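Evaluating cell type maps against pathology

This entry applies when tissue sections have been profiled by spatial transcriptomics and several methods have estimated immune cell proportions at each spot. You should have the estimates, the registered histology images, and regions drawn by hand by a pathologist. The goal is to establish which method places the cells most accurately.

Scoring drawn regions as positive and the remainder as negative assumes that the drawings are complete. They can omit entire infiltrates, making a better method score worse. Unless every spot has its own independent grade or stain measurement, proceed as follows.

1. Record all unmarked spots as unverified. A slide with no drawings can still hold dense infiltration.
2. Display expression-only estimates alongside an image classifier's output, averaged over each spot by pixel overlap. Two separate sources agreeing outside the drawings raise suspicion.
3. For each slide and method, select unmarked spots above the upper quartile plus 1.5 times the interquartile range. Merge the selections so that every method gets the same hearing.
4. Add the same number of random other spots, and annotated positives where available. Without these controls, the grades have no reference points.
5. Give a second pathologist shuffled, spot-sized crops to grade as low, middle or high. About 100 is a reasonable start for large omissions. Withhold groups and predictions, because the whole audit rests on independent judgment.
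6. Code the grades 1 to 3 and run a one-sided rank-sum test of candidates over random spots. Elevated grades resembling the positives point to omissions, although nonsignificance does not establish equivalence. Grades like the random spots point to false positives, possibly from transcript diffusion.
7. Score three ways: with labels unchanged, with individually reviewed spots corrected, and with disputed spots excluded. Choose the positive grade beforehand so that it cannot be tuned. Declare the comparison unresolved if the rankings differ.
8. If no reviewer is available, flag suspect slides and report the exclusion analysis. Never relabel from predictions, which would let methods mark their own work.

The evidence for this procedure is limited and gives no general omission rate. Infiltrates missed by all methods escape review, and methods using the image may share the reviewer's errors. Check your own material with an independent stain when you can.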